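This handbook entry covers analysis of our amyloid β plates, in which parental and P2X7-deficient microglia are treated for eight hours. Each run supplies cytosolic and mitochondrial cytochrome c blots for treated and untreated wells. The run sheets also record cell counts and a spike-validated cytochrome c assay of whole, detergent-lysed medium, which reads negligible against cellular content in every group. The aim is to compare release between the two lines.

1. Read the medium result first. Microglia can apparently export cytochrome c in microvesicles, and when lines differ in that export, cytosolic readings can rank them wrongly. Our assay includes vesicle contents because the medium is lysed whole. It finds negligible amounts in every group, so the ordinary cytosolic share is adequate.

2. Quantify the cytosolic band, C, and the mitochondrial band, M, from unsaturated exposures. Scale them to equal cell equivalents, because they can be added only if they represent the same number of cells.

3. Calculate 100 × C/(C + M) for every well. With essentially nothing outside the cells, this describes how much of the protein has left the mitochondria.

4. Subtract each line's untreated value from its treated value. This removes background release, including any caused by fractionation.

5. Report the difference between the lines in percentage points. Base its confidence interval on independent runs, because wells on one plate share the same culture and handling.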